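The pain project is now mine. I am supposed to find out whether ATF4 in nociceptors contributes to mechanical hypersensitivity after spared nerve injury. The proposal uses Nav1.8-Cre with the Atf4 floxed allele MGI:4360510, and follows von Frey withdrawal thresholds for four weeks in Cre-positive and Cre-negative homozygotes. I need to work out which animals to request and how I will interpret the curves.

A hasty reading would take overlapping curves to mean that ATF4 plays no part in pain, when both groups might have lacked it all along. After sciatic crush, Cre-negative homozygotes in at least one colony of this line induce no detectable ATF4 in their dorsal root ganglia. I will assume ours are deficient too.

My injury model is different, so I need to see the protein under my own conditions. I will blot injured and uninjured ganglia from about three Cre-negative homozygotes and three wild-type littermates, starting at 24 hours and using p-c-Jun to verify injury. If wild types give no clear band, I will adjust the timing or assay before judging the allele.

Equal induction would let me confirm loss after Cre and start behavioral testing. Weak or absent induction would mean changing to nociceptor-directed knockdown or a validated allele. Merely adding wild types would not rescue the nociceptor question, since a presumed body-wide deficiency could affect withdrawal in other ways.

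I am requesting the six pilot mice now and postponing the behavioral cohort.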